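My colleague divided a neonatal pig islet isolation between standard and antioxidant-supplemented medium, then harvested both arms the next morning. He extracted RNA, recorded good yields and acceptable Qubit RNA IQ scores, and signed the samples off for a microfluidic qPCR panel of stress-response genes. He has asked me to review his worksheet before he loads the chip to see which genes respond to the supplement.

I would withhold approval. On culture days 0 and 1, these islets should be assumed to yield degraded RNA, with RNA integrity numbers (RIN) around 2 to 3, probably from acinar RNase. IQ can miss damage severe enough to spoil amplification, whatever the PCR platform. He should run electrophoresis and require similar RIN in both arms, ideally at least 7. If they fail, he should harvest around day 3. Published support is sparse, but IQ should stand alone only after it tracks RIN and Ct across his own good and bad extracts.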